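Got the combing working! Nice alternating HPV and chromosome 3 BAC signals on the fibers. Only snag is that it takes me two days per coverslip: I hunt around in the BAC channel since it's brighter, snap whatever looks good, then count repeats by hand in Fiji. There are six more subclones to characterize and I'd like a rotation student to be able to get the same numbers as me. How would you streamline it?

Replace the hunting with an automated tile scan and written scoring rules, selecting fibers by HPV signal. HPV-only tandem arrays can coexist with your alternating array, and hunting in the BAC channel would miss them.

1. Scan a fixed area in all channels, including a DNA counterstain, at 40x, with a focus map, 10% overlap and fixed exposures. Without a motorized stage, step through a preset grid and photograph every field.

2. Have a Fiji macro stitch, subtract background and blind the filenames. The student traces each fiber, and the macro saves the ROI and calls segments from the intensity profiles.

3. Write down the minimum signal length, allowable gap and exclusions for crossed fibers, with example pictures. Treat counts as minimums and estimate array size from the highest, since long arrays break more often.

4. Classify every qualifying HPV-positive fiber as alternating or HPV-only, aiming for about 100 per subclone. Report distributions of repeat number and length for each class, using your calibration (usually 2 kb per µm). For continuous HPV signal, divide length by 7.9 kb.

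Fiber proportions aren't copy proportions, so run a single-cutter Southern on matched passages with an HPV probe. The junction bands' share of signal approximates the fraction of copies in alternating repeats. Unit-length bands indicate HPV-only arrays or episomes, which a non-cutter lane distinguishes.

Before starting the six, rescan a coverslip you've already counted and both score the same 30 fibers independently. Agreement within one repeat on 90% of them is a sensible target.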